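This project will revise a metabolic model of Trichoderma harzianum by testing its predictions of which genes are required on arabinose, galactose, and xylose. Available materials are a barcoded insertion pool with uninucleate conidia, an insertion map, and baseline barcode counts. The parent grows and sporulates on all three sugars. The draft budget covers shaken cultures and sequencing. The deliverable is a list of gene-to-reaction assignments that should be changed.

**Input data.** Model revisions will rest on conidia harvested from agar, replacing the budgeted shaken cultures. Liquid mycelium may yield replicate correlations of only about 0.1, against roughly 0.6 for new spores, and that noise would make correct predictions appear wrong. One fresh spore suspension will supply the baseline and triplicate plates of each sugar, plus glucose. Each replicate's mature conidia will be mixed before extraction.

**Quality check.** These expectations are poorly established across fungi. A pilot must therefore show both agreement between replicates and depletion of known catabolic mutants.

**Scoring.** Gene fitness will be the mean across barcodes of log2(harvest frequency/comparator frequency). A sugar-specific requirement needs fitness below −1.5 and fitness/standard error below −3 with both baseline and glucose as comparators. Without glucose plates, genes needed for making spores could be wrongly assigned to sugar metabolism.

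**Model revision.** We will compare these calls with predicted requirements, treating unscored genes as unknown. Disagreements supported by several insertions will be examined first, and an assignment will change only after an individual mutant confirms the growth defect.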